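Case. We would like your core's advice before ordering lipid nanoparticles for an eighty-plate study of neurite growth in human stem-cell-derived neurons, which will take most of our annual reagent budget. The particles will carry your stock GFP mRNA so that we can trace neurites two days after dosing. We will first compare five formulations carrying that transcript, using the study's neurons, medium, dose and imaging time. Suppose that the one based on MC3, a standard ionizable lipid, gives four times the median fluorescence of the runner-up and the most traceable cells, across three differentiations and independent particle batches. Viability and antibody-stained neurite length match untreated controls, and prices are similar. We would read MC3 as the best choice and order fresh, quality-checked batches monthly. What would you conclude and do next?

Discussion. The question is whether anything changes between this comparison and the study, from the particle entering the well to the neurite being traced.

In the medium, particles acquire a protein coat, and MC3 uptake is known to depend substantially on apolipoprotein E. A ranking obtained in another medium or cell type could therefore mislead. Here the neurons, medium and dose are those of the study, so that objection falls away.

The particles then enter endosomes, and a small fraction of the mRNA escapes and is translated. Formulations can rank differently with another cargo or at another time, but the stock GFP transcript is the real cargo and two days is the real endpoint. Whether the advantage comes from uptake, escape or persistence makes no difference to the purchase.

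Lipid accompanies the message, and either it or abundant GFP could disturb growth. GFP tracing alone would be a poor test, because brighter cells reveal more of their thin processes. However, antibody-stained length does not depend on GFP brightness, and both it and viability match untreated controls. Subtler effects remain possible, but nothing suggests harm to the quantity being studied.

Next the protein fills the neurites and is imaged. High fluorescence could reflect a few brilliant cells, or label so many neighbours that their processes become inseparable. The higher median argues against the former, and obtaining the most traceable cells answers the latter directly.

Finally, the result must hold over eighty plates. A lucky preparation or unusually receptive culture is unlikely to explain a fourfold lead across three differentiations and independent particle batches. Particles can lose potency in storage, but fresh, quality-checked monthly orders already address that risk and avoid committing the budget to one lot. Similar prices leave no financial case for the runner-up.

Given the supposed results, MC3 can be taken with high confidence as the best of the five for this purpose. The next step is to place the first monthly order and begin the study as planned.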